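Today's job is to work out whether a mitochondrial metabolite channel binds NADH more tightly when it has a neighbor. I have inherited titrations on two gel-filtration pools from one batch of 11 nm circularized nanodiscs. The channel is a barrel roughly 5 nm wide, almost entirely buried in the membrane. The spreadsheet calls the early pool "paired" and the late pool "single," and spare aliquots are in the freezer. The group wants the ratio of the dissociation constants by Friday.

My ratio turns upside down if those names are swapped, and they may rest only on elution order. Two barrels need 10 nm, while this belt encloses a bilayer about 9 nm across. A second barrel would evict lipid and could give a smaller, oval particle, so the late pool may well hold the pairs. Geometry only suggests this, and matching a smaller-scaffold standard would prove nothing, since pairs can co-elute with its singles. I will request cryo-EM counts for both aliquots and run calibrated gels, taking copies as twice the channel-to-scaffold molar ratio. Then I can compare affinities.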